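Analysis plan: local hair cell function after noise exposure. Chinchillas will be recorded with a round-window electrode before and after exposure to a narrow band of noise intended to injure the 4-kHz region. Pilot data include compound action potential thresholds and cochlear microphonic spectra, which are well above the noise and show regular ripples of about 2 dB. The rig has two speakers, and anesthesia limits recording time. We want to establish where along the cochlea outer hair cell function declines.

The single-tone microphonic (CM) sums currents from a long stretch of cochlea and understates local injury. Our outcome will be the part removed by a second, suppressing tone. Using complex amplitudes at the probe frequency, residual = CM(probe) − CM(probe + suppressor).

1. We will test the 4-kHz place with a 4-kHz suppressor and a 1.9-kHz probe. Putting both tones near 4 kHz would isolate the probe's traveling-wave peak, where currents largely cancel, leaving a residual about 18 dB below the probe-alone CM. Even that small component can explain our ripples. A suppressor at 2.1 times the probe frequency selects currents that add nearly in phase, giving a residual about 8 dB down that belongs to the suppressor's place.

2. We will start the probe at 30 dB SPL and the suppressor at 55 dB SPL, from separate speakers. Modeling suggests that intense suppressors may hide gain loss and blur its location.

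3. To match the probe-alone signal-to-noise ratio, we will budget 2 × 10^(D/10) times as many averages per condition for a residual D dB down, assuming independent noise. This means about 13 times, against 125 for closely spaced tones. Pilots at several neighboring frequencies will refine the budget.

4. Noise will be estimated from half the difference between repeats. Baseline residuals must exceed it by at least 6 dB, and repeats must agree within about 5 dB.

5. We will sweep both tones at a fixed ratio and plot exposure-related changes against suppressor frequency. A threshold notch of around 35 dB should lower the residual by roughly 15 dB.

6. For probes below about 2 kHz, steep phase slopes will be flagged as possible neural contamination.

These expectations rest on limited evidence, so we will check that the loss aligns with the action potential threshold shifts and with a sweep at a second ratio.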